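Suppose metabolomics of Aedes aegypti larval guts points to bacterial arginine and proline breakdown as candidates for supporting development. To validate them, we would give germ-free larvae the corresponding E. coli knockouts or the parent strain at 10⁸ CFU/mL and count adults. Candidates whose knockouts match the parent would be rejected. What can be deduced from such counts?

The inoculum is the one at which E. coli fatty acid degradation mutants pass for normal in this mosquito, although they yield fewer adults from about 10³ CFU/mL even when they colonise fully. Amino acid mutants could plausibly do likewise.

Each larva either emerges or does not, so a adults from n independently housed larvae estimate a probability, p = a/n, specific to that strain, dose and diet. The loss is d = p(parent) − p(mutant), with standard error equal to the square root of the sum of p(1 − p)/n for both groups. Increasing n shrinks the error but cannot remove masking. Whether added cells supply metabolites or small inocula lead to by-product accumulation, we need d at a low dose too.

Use 10⁸ and, tentatively, 10³ CFU/mL, increasing the latter just enough for the parent to succeed reliably. Plate the inocula, equalise food and include uninoculated controls. Count bacteria in water and fourth instars, investigate shortfalls first, and complement hits.

Reject a candidate, for the stated diet and doses, only if the 95% interval for d excludes an important loss at both.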